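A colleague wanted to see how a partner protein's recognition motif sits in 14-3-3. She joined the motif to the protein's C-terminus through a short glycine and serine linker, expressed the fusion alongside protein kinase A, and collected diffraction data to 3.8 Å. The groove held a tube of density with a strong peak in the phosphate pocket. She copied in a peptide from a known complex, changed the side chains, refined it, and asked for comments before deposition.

Copying the peptide assumed both its identity and its direction. The kinase can apparently phosphorylate a linker serine lying just before the motif's arginines, and that segment can bind backwards, filling the same pocket. She should remove the peptide, trace the density from the conserved C-terminal tryptophan, checking symmetry mates too, and count residues to the phosphate. Too short a continuous path points to the linker. She should then refine each feasible serine in both directions. Evidence for reversal is thin, but remaking the linker without serine or threonine would test it.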